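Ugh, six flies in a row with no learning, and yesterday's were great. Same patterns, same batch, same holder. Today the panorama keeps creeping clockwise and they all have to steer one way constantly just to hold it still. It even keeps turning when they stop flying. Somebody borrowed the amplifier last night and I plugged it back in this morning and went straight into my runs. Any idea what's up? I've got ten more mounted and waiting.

Your torque zero is almost certainly off after the amplifier's outing. A panorama that turns without flight means the software sees torque that isn't there, and the flies are busy fighting it. Hold the next ten somewhere humid with a little sugar water while you fix it.

1. Compare gain, offset, filter, DC coupling and cables with yesterday's settings, and make sure the amplifier has had 20 to 30 minutes to warm up.

2. With the laser off and an empty hook or motionless fly in place, zero the signal as the software reads it. The panorama should stay still for a minute in closed loop.

3. Check calibration in both directions, because zeroing won't correct a changed gain. Yesterday's torque spike sizes make a rough cross-check.

4. If it won't zero or drifts, disconnect the meter and short the amplifier's signal input. A remaining offset points to the amplifier or acquisition side, so try a spare. If it disappears, check the meter and its cable.

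5. Run one fly, confirming that it steers both ways around zero and gets heated in the right quadrants, then carry on with the rest.

Exclude this morning's six as an equipment fault, and photograph the knobs once they're right.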